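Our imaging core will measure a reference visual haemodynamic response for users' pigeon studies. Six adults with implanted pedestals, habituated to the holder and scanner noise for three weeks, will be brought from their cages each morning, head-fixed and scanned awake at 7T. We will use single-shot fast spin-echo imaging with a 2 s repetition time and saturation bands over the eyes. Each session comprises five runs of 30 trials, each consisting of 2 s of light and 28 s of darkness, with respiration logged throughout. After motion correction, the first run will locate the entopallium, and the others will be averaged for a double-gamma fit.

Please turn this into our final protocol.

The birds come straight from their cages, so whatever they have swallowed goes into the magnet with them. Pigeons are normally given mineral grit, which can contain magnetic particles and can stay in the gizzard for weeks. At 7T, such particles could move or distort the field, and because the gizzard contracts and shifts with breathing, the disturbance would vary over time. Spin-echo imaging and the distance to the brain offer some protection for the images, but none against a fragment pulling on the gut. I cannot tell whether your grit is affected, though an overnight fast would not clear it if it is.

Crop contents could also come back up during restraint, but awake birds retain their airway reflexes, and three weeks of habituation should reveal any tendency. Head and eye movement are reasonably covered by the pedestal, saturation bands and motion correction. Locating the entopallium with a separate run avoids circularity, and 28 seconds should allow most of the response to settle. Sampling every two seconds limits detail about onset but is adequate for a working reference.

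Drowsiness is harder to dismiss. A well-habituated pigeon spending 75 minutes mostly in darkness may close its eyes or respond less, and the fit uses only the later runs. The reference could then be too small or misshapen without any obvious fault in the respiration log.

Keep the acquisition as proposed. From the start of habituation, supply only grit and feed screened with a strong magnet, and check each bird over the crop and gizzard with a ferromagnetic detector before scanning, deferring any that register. For drowsiness, the useful question is whether any analysis could rescue a session in which the bird slept from the first few minutes. None could, so the trials themselves should make staying awake worthwhile. A small reward with every light is a simple way to do that, and water is easy to deliver by tube inside a magnet.

Subject to ethical approval, remove water the night before scanning and return it afterwards. Leave the lower jaw free, accustom each bird to drinking in the holder, and offer a brief sip during each flash, small enough that thirst should last for 150 trials. Record jaw movements so that you can see when a bird stops taking part. The pedestal should hold the skull still while it drinks, and your usual motion correction will show how well it does.

Locate the entopallium from run one and fit the average of the other four. Tell users that the curve describes a rewarded light, because the visual and drinking contributions cannot be separated.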